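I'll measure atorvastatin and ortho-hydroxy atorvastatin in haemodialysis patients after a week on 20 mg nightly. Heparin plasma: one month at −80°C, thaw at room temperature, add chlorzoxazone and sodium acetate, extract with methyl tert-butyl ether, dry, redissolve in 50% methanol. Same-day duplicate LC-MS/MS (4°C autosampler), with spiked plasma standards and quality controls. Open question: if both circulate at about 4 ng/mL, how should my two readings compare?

The two readings should be about equal, each near 4 ng/mL, with a metabolite-to-parent ratio close to 1. Allowing roughly 10–15% for ordinary assay error, a pair such as 3.7 and 4.2 ng/mL would be unremarkable.

The compounds may extract and ionise differently, so their raw peak areas need not match. Reading each against its own spiked plasma curve accounts for this, and 4 ng/mL is comfortably measurable by LC-MS/MS.

Could degradation pull the readings apart? One compound would have to lose roughly a fifth more than the other to stand out from assay scatter, and these conditions give little opportunity for that. Chemical and enzymatic reactions are negligible over a month at −80°C, there is only one thaw, and the extracts wait just hours at 4°C, separated from plasma enzymes. Both compounds have circulating lactone forms that can hydrolyse back to the acids, but substantial conversion takes hours in warm plasma and would push both readings upward. A routine thaw followed by extraction should barely move the ratio. Standards and quality controls also share the extraction, drying and autosampler conditions, so small losses at those stages are largely calibrated out.

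The procedure can go ahead as planned, with samples extracted once thawed and the duplicate mean reported for each compound.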